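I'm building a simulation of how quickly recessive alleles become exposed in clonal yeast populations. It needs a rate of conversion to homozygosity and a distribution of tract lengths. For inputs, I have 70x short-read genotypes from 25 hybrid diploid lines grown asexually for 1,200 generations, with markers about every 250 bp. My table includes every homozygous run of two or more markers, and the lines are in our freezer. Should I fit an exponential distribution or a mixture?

Ordinarily you would fit both distributions to the whole table, but its shortest runs may include diploid genotyping artifacts. Nearby markers share reads and alignment mistakes, which 70x coverage does not eliminate. False runs would raise your rate, shorten your typical tract, and could create an entire mixture component.

Rebuild the table from runs with at least ten SNPs before merging. Filter by marker count, because a physically short tract can be well supported where SNPs are dense. Keep any shorter runs confirmed by spores or Sanger sequencing in a separate set.

Ten is only an empirical starting point, so thaw several lines and sequence the four spores of a tetrad from each. Treat 4:0 segregation as confirmation and 2:2 or 3:1 as contradiction. Move the cutoff to the smallest count that leaves no contradicted tracts, and use it for all 25 lines.

Now compare your distributions, conditioning each on detection. Ten markers span about 2 kb here, so the data say little about smaller conversions. Run the simulation across several cutoffs and assumptions about those missing tracts, remembering that a long tract may combine several events.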